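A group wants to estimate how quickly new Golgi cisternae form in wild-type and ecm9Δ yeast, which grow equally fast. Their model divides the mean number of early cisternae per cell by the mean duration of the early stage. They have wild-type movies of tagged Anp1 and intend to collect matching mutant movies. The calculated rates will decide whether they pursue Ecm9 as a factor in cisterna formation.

**Question 1. The first step is to replace Anp1 with a marker outside the impaired pathway. Which one should they try?**

They should try Yol107w-3×EGFP, which both backgrounds tolerate, and refilm the wild type. Listing the mutant's defects also excludes Mnn9 and Vrg4, which serve the same mannosylation pathway.

**Question 2. Why does the rate depend on this?**

Anp1 and Mnn9 are depleted from the mutant Golgi. Faint cisternae may be missed or tracked too briefly, distorting both terms of rate = number ÷ duration. Despite normal growth, the mutant may also fail to yield either tagged strain.

**Question 3. When can the rates be trusted?**

They should first transform both strains alongside a SEC7 control, abandoning any candidate that alone fails only in the mutant. They then need Anp1 colocalization in wild type, Sec7 comparisons and total and punctate intensities in both strains, and reversal by ECM9. These checks matter because Yol107w's cis specificity is unsettled and the evidence comes from one deletion in one background.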